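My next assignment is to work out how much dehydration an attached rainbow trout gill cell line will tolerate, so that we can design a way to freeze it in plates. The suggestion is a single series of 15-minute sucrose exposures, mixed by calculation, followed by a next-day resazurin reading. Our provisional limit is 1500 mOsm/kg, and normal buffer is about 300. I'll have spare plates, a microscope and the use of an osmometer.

A quick sucrose curve could have me blaming shrinkage for losses that another solute wouldn't produce. With attached bovine pulmonary artery endothelial cells, fewer remain viable after 15 minutes in sucrose than in NaCl at the same calculated osmolality. Not every lab gets the same result, and I can't assume trout cells follow suit. If they do, my limit would depend on which bottle I picked, so I'll spend one plate finding out.

First I'll prepare both solutes in isotonic HEPES-buffered saline containing calcium and magnesium, at 1500 and 2000 mOsm/kg. For 1500, my starting amounts are about 375 g sucrose or 38 g NaCl per kilogram of water in the buffer. I'll adjust each pair until the osmometer readings match, after making sure that the instrument reads that high.

Then I'll take a baseline resazurin reading of replicate wells and wash the dye away. Wells will get sucrose, NaCl or isotonic buffer for 15 minutes before going back into isotonic buffer. They all need the same washes, with photographs before and after, because resazurin can't tell me whether a cell died or floated off.

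After 24 hours in culture I'll read them again. For each well, I'll divide the final signal by the baseline, then divide by the same ratio for the isotonic controls. That is my yield.

Matching yields would let me continue with one solute across that range, as long as I keep measuring osmolality. Unequal yields with bare patches would make gentler exchanges the first thing to try. If a difference survives, whichever way it points, I'll take both solutes from 500 to 4000 mOsm/kg in increments of 500.

My limit will sit below the first appreciable fall in yield, and 300 divided by that limit estimates the smallest allowed fraction of the cell's shrinkable volume. Where the curves disagree I'll follow the worse one, then confirm it through full cryoprotectant loading and removal.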